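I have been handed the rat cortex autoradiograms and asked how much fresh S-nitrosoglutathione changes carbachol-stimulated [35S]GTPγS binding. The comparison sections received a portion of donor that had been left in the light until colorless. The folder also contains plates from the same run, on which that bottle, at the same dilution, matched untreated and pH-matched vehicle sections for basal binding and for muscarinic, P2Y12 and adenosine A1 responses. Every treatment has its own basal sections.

My first question is whether the comparison solution does anything by itself. Losing color only means that the donor has gone. Aged S-nitrosocysteine can nearly wipe out stimulated binding in brain sections, probably through decomposition products, and dividing by such a response would exaggerate an enhancement or even disguise an inhibition. That observation is narrow, so it cannot tell me how spent S-nitrosoglutathione behaves.

The extra plates can. This very bottle, at the working dilution and in the same run, left basal binding and several receptor responses unchanged. That is the evidence I need to treat it as inactive, and I have no reason to repeat the experiment or replace the control.

I will go ahead with the usual calculation for each rat: 100 × (fresh agonist − fresh basal) / (spent agonist − spent basal). Keeping the basals separate matters because fresh donor may raise binding without agonist. Then I will report the mean and its confidence interval across animals, reading values above 100 as enhancement, and note how the control was validated.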